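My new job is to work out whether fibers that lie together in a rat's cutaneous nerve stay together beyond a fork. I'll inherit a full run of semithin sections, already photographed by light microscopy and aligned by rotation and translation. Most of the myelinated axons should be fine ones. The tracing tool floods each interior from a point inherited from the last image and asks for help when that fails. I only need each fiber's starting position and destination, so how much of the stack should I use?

Fine axons in stacks like this get lost so much more often over wide steps that a shorter stack takes more correcting in total. At 2.6 pixels/µm, going from 0.8 to 1.6 µm means about a third more requests for help, and going to 2.4 µm means nearly half more. I may only want the endpoints, but each destination depends on every link before it.

The leading explanation is that a profile moves or changes shape more over a wide step, and the inherited point misses its interior. As for why the smallest fibers fare worst, coarse pixels might play a part, or their narrowness might be enough by itself. Both readings leave me with the same choice of images.

I'll begin by confirming the sizes. On one section I'll measure the area within each sheath, leaving out the myelin, and take d = 2√(area/π). An area of 12.57 µm² corresponds to 4 µm, which is a landmark on a smooth trend. If most fall below it, I use everything. The photographs exist, so dropping some saves no imaging, and I'd make that call at a finer resolution too.

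Should the axons turn out mostly large, I'll take a representative handful through about 25 µm three times, using each section, each second and each third. I'd compare total stops, swapped identities and time spent, then adopt the easiest spacing that preserves the routes.

Next comes my calendar. Even at 0.8 µm, a small axon needs help around once in twenty images, so fibers times images divided by twenty is my starting estimate.

Before assigning branches, I'll scroll along each trace for hops to a neighbor and for pale gaps between sheaths posing as axons. An unnoticed hop could make two companions seem to part at the fork.

Unless the sizes surprise me, I'm tracing the whole stack.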